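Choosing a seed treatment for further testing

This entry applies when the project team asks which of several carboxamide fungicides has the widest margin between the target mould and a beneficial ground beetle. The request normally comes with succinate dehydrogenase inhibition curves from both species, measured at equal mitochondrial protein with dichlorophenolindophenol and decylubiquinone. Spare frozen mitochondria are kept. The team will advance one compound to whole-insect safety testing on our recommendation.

Such curves arise from competition between the fungicide and the added quinone. In the simple case, IC50 = Ki × (1 + [Q]/Km), so potency is understated, and species differences in Km can distort the margin. Remeasure before recommending anything.

1. Follow succinate:cytochrome c reductase at 550 nm, with cyanide and rotenone but no added quinone or antimycin. This matters most, because it leaves only the membrane's own quinone.

2. Match uninhibited succinate dehydrogenase activity and DMSO across samples, because both affect the curves.

3. Titrate each compound, subtract the malonate-resistant background, and fit the IC50 from rates relative to vehicle.

4. Repeat with 20 mM glycerol-3-phosphate as substrate, which bypasses succinate dehydrogenase but shares native quinone and complex III. A much higher IC50 confirms the target, while a similar one means complex III may contribute.

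5. Add 80 µM decylubiquinone to partly inhibited and vehicle reactions, because the original bias is of uncertain size. Percent inhibition should fall.

6. Rank compounds by beetle IC50 divided by mould IC50. Treat this as a biochemical margin, since safety also depends on uptake and metabolism.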